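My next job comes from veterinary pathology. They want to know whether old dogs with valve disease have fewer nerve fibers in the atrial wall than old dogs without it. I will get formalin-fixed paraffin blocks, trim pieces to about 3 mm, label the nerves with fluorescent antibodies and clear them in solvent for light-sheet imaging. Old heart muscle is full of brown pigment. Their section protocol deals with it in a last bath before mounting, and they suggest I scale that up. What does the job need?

If I rushed this, I could report sparse nerves when I had only dimmed them. Their last bath is likely to be copper sulfate, and in thick archival human tissue prepared for solvent clearing, copper after immunolabeling suppresses the specific signal. Copper before labeling largely removes the autofluorescence and keeps the signal. That knowledge comes from human blocks, so for dog heart I will assume the late bath is a risk. Thin fibers would be the first to drop below my tracing threshold.

The cause might be copper quenching the bound dye, or hours of acidic buffer stripping or damaging the label. I needn't decide between them, since treating first means there are no antibodies present to harm.

So I will dewax, preclear overnight in 2:1 dichloromethane:tetrahydrofuran (THF) and rehydrate. Bleaching comes next, in 28% hydrogen peroxide with 4% THF, for 20 hours in the dark at 4°C, followed by two PBS washes of an hour each. Then comes the step I am moving: 10 mM copper sulfate in 50 mM ammonium acetate at pH 5, for three hours at room temperature, covered and shaking at 50 rpm. I will wash twice more for an hour and leave the pieces in PBS overnight. After that I can retrieve if necessary, permeabilize, block and label. I will finish by washing, dehydrating in THF, delipidating in dichloromethane and clearing in dibenzyl ether.

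Labs disagree in what they see with this, so I will check the order on a spare atrium. Three neighboring pieces will get early copper, late copper or none, and I will compare fiber brightness and pigment at the surface and center without touching the settings. I expect the early piece to be easiest to trace. If it is, both groups of dogs get copper straight after bleaching and washing.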